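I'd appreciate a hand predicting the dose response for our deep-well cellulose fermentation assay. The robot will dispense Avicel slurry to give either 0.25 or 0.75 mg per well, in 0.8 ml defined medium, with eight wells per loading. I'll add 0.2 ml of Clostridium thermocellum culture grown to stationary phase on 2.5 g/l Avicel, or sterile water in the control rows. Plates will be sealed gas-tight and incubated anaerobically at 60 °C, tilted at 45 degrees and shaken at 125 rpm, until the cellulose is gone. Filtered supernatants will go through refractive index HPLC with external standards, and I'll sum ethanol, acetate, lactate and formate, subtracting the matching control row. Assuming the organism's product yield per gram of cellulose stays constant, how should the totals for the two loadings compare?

With constant yield and complete digestion, three times the cellulose should make three times the new product. But the HPLC measures everything in the well, so I need to check what the control subtraction removes.

The sample wells receive 0.2 ml of spent culture, while the controls receive water. That culture grew on 2.5 g/l Avicel, so each inoculum represents 0.5 mg of cellulose. By stationary phase, most of this has probably been fermented, and its ethanol, acetate, lactate and formate travel with the cells. Any undigested remainder will be fermented in the well, so it contributes either way. The water controls correct for background from the medium and slurry, but contain none of this carryover.

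Could it be small enough to ignore? It would need to be well below the lower loading of 0.25 mg, and it is actually twice that amount. Nor does it cancel because both loadings get the same inoculum: a shared addition cancels in a difference, but pulls a ratio towards one. The wells will hold products from 0.75 and 1.25 mg of cellulose in total.

I also wonder about ethanol loss at 60 °C. With a gas-tight seal and this little headspace, very little should leave the liquid, and a similar fractional loss at both loadings would barely alter the ratio. Cooling the plates before opening should be enough.

So I expect the higher loading to give about 1.7 times the total of the lower one (1.25/0.75), rather than three times. Apparent yields per gram of dispensed Avicel will be inflated about threefold and 1.7-fold at the low and high loadings, falsely suggesting that yield falls with dose. I would add wells with the same inoculum and medium but no added Avicel, incubate them alongside, and subtract those. That should restore the 3:1 ratio.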